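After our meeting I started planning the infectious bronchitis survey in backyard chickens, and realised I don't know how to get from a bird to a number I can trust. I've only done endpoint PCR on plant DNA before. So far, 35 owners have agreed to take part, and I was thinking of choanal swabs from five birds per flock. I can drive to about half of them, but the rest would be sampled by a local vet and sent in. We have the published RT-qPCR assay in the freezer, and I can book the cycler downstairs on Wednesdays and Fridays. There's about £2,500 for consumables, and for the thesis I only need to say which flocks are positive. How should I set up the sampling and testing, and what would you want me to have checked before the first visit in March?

I'd test one pool per flock and report detected or not detected.

- Five birds gives about 95% detection only if nearly half are shedding, so swab up to ten, adding cloacal swabs because shedding there lasts longer.
- Give the vet identical kits, keep swabs chilled, and freeze at -80°C within 48 hours. Change protective clothing between flocks.
- Pool aliquots, column-extract and run duplicates with an internal RNA control, extraction blank, and positive and no-template controls.
- Test on Wednesdays, and retest doubtful pools individually on Fridays.

Before March, confirm ethics approval, consent, prices and primer match to circulating strains. Run a dilution series (aim for 90 to 110% efficiency), fix your positivity rule, and rehearse shipping with vaccine-spiked swabs. Collect vaccination histories too, because live vaccines can test positive.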